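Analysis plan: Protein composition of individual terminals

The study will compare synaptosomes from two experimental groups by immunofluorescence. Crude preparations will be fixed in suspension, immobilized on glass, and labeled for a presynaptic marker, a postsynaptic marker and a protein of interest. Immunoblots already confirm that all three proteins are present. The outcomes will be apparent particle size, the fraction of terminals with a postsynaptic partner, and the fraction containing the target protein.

We will fix with ethylene glycol bis(succinimidyl succinate) (EGS), capture particles on positively charged glass, and assess aggregation before analyzing any outcome. Conventional formaldehyde fixation clumps suspended synaptosomes despite chilling, short incubation and glycine, probably because quenching is incomplete. This inflates size and creates false synapses. Excluding large objects would retain false pairs and could bias sampling.

**Preparation.** Ethanol-rinsed glass will receive 1% 3-aminopropyltriethoxysilane for 20 minutes at 60°C, followed by three water rinses and drying. Pelleting and holding times will be minimized and matched between groups, since both promote aggregation without fixative. Samples will be resuspended in ice-cold PBS free of Tris and other amines, then passed once through a 27-gauge needle.

EGS from a fresh 100 mM stock in dry DMSO will be applied at 2.5 mM for 10 minutes. Quenching will use 50 mM glycine, pH 7.0, for 30 minutes at 4°C. The particles will attach through their negative charge during one hour without centrifugation. Two PBS rinses and 10 minutes in 0.05% Triton X-100 will precede blocking and staining with antibodies validated for this fixation.

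**Acceptance checks.** Fixed and unfixed aliquots plated equally densely must show matching brightfield size distributions. Loading will be selected from a dilution range over which the paired fraction stays stable. Because neither check excludes existing aggregates, each preparation will also be stained for the largely exclusive markers VGLUT1 and VGAT. We will report double-positive objects divided by all objects carrying either marker. This index misses aggregates of the same terminal type, so it will serve as a warning and will not be subtracted as a correction.

**Interpretation.** Outcomes will be summarized per independent preparation. Group differences that track the aggregation index will be treated as unresolved. Evidence that EGS improves dispersion is qualitative and comes from crude mouse cortical material, so we will not assume that every object is single.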